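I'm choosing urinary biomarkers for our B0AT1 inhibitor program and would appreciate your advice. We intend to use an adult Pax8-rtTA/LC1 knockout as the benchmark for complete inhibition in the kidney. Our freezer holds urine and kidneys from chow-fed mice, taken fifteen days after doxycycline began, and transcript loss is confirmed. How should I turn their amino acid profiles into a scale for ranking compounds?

First establish that your benchmark lacks the protein. A stable transporter can linger for weeks without its mRNA, and cortex may still hold well over half at day 15. Calling that complete inhibition would flatter weak compounds.

Immunoblot cortical and medullary membranes separately. Compute depletion as 1 − (knockout/control), using normalized signals, and require about 90% in cortex. Whole-kidney lysate can overstate cortical loss.

If the samples fall short, make a new reference cohort. Treat both genotypes with 2 mg/mL doxycycline in 2% sucrose on days 0–10 and 28–30. Habituate them to metabolic cages on days 32–34, sample urine on days 35–36, and blot their kidneys too.

Include isocaloric 18% and 40% casein arms from day 28, matched for induction age, because unused transport capacity can hide useful markers on chow. Select markers from the whole amino acid panel, and test compounds on the same diet as their benchmark.

B0AT1 may turn over differently from LAT4, the sole basis for these dates, so confirm them with blots at two, four and five weeks.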